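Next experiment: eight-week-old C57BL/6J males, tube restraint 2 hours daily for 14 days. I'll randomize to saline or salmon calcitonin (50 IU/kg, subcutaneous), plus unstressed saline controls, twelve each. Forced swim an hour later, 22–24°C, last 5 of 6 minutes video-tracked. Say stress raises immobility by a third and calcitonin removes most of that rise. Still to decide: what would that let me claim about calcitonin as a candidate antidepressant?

I'm measuring movement in water, so my first question is whether calcitonin could reduce immobility simply by making mice more active. It would need a stimulant effect large enough to cut immobility by roughly a fifth. Salmon calcitonin activates amylin as well as calcitonin receptors, and at a substantial dose I'd expect reduced feeding, perhaps malaise, and unchanged or lower activity. Those effects would tend to increase floating. Calcium lowering is possible, but twitching severe enough to register as sustained swimming seems unlikely and should be visible on the videos. An open-field test at the same interval would check the motor explanation.

I also have no unstressed calcitonin group. That leaves the comparison between stressed groups intact, but I can't tell whether the drug specifically counters stress or lowers immobility in any mouse. Either would count as a positive screen, so this limits my interpretation without overturning the result.

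Then there is the reach of the test. An effect an hour after dosing shows altered coping in an acute swim. Established antidepressants do this, but so do some ineffective compounds, and it says little about lasting relief.

I could claim that salmon calcitonin at 50 IU/kg has an antidepressant-like effect in the forced swim test in restraint-stressed male C57BL/6J mice, removing most of the stress-associated rise in immobility. That makes it a reasonable preliminary candidate. Before claiming stress-specific reversal or durable benefit, I'd add unstressed treated mice, a dose range and repeated dosing, with a second behavioural endpoint that doesn't depend on appetite.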